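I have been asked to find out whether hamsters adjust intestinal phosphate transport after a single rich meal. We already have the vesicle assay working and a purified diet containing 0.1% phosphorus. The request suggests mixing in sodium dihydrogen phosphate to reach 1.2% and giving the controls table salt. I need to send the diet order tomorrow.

That supplement would acidify the meal, and table salt only covers the sodium. I'll order a blend instead, starting at 41.3 g K2HPO4 plus 17.7 g NaH2PO4 per kilogram, then adjust both foods to pH 7.2 in identical water slurries and balance their cations. In rats, the rise in uptake associated with acidic food hasn't carried over to matched food. That evidence is slim and labs differ, so I'll check in hamsters by including the acidic version. I can credit phosphate with a rise only if the blend produces one too.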